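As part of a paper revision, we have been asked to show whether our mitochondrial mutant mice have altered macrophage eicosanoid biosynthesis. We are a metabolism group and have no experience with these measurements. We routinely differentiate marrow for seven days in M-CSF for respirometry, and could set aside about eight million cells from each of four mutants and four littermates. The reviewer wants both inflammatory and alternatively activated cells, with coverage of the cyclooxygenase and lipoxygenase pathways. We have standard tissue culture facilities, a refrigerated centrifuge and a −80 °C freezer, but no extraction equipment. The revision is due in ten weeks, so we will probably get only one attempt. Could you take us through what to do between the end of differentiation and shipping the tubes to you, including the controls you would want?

I would polarise the cells, stimulate them with sterile-filtered Staphylococcus aureus-conditioned medium and send everything in methanol, leaving the extraction to us. The usual trigger, brief calcium ionophore A23187, can be weak in polarised mouse marrow macrophages and leave minor products undetected. Results vary between labs, so check the choice in the pilot below. Get one batch ready-made, for example from a microbiology group, and use it throughout.

On day seven, plate one million cells per well in six-well plates and let them attach overnight. Give two wells per mouse LPS (100 ng/mL) plus IFNγ (20 ng/mL), two IL-4 (20 ng/mL) and two medium alone for 24 hours, keeping M-CSF throughout. Use the remaining cells to confirm polarisation by qPCR for Nos2, Arg1 and Mrc1.

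Collect the polarisation medium, spin it cold and freeze 1 mL at −80 °C, because it holds most of the LPS-induced prostaglandins. Wash the cells twice with warm PBS and add 1.5 mL of PBS containing 1 mM calcium chloride. Treat one well of each pair with 1% conditioned medium (15 µL) and the other with 1% uninoculated broth for 3 hours at 37 °C. This reveals biosynthetic capacity across both pathways.

Stop each well on ice with 3 mL of ice-cold LC-MS grade methanol containing deuterated internal standards, which we should arrange beforehand. Scrape, transfer everything to labelled polypropylene screw-cap tubes and store at −80 °C. The mixture may stay liquid, so ship it upright and well sealed on dry ice, early in the week, with a sample list and the methanol declared.

For controls, include cell-free medium and cell-free buffer with the stimulus, handled identically. Process sex-matched mutants and littermates together, staggering additions to keep the timing exact. Since methanol takes the whole well, photograph each beforehand and ask us to keep the protein pellets for normalisation, as your mutants may survive polarisation differently. Each mouse counts as one replicate, so four per group will only reveal fairly large differences.

With one attempt, send us a wild-type pilot in the first two or three weeks, and book the main run for week six. Compare conditioned medium with 2.5 µM A23187 for 15 minutes (vehicle 0.1% DMSO), and check viability in spare stimulated wells. Marrow macrophages can give modest lipoxygenase signals, and the pilot will show whether to adjust the dose or duration, or fall back on ionophore with 10 µM arachidonic acid. Freeze spare marrow from every mouse as insurance.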